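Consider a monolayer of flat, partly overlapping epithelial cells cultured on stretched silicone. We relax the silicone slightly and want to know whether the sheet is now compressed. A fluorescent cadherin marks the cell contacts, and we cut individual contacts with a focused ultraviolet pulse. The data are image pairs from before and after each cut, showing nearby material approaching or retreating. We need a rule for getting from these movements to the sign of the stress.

One would first equate retreat with tension. That follows if the pulse severs only the contact. However, it damages a volume of radius r, and overlapping cells can place a nucleus at distance d < r from the focus. Such hits accompany outward movement in fly amnioserosa, although cultures may differ. Retreat therefore has two possible sources, which cadherin cannot distinguish.

It follows that we must label nuclei, measure d to the nearest nuclear surface in a fresh stack, and require d > r. Confirm afterwards, blind to direction, that nuclei were spared before inferring tension. Deliberate hits test whether the association holds here.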